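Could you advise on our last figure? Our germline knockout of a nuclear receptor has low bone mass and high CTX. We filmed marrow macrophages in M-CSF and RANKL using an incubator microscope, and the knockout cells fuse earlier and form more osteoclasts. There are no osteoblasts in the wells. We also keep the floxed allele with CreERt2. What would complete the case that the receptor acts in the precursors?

Delete the receptor after harvest. Your filmed cells developed in mutant mice, and priming there could explain the entire phenotype, even without osteoblasts in the wells.

Split macrophages from tamoxifen-naive floxed CreERt2 mice between vehicle and 4-hydroxytamoxifen (300 nM, 72 hours), treating Cre-negative littermates' cells likewise. Confirm protein loss, then film with submaximal RANKL. Subtract the Cre-negative treatment effect from the Cre-positive one.

Claim an intrinsic role only if the phenotype reappears. If the confidence interval excludes your original effect, look to other cells, remembering that earlier progenitors remain untested.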